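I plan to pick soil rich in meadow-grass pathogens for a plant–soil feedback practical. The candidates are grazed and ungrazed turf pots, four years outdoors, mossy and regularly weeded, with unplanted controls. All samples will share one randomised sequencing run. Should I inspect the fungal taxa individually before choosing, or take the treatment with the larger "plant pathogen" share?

Batch effects are the usual worry, but your single randomised run deals with those. My concern is that a catch-all total gets read as one ingredient, although other things swell it. Virologists meet this when pelleted protein is counted as assembled particles, though it probably can sediment on membrane debris too.

Your label admits fungi that attack any plant, including moss. You could overestimate the grass's enemies and choose the wrong soil.

Inspect the taxa. Most of a treatment difference can come from one fungus whose likely host is moss. Weeding seedlings doesn't prevent that, and absence from unplanted pots doesn't prove that it needs grass. Look up the hosts of the main contributors, repeat the comparison without the dominant taxon and any specialists on other plants, and choose on the fungi that plausibly attack meadow-grass.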